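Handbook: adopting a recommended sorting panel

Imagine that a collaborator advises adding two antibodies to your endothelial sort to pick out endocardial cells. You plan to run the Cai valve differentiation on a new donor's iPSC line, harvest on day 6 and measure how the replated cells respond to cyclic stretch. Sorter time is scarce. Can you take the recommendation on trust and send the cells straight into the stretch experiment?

No, run a pilot first. On day 6, this protocol's CD31+ CD144+ pool separates into LEPR+ CLDN5− and CLDN5+ fractions, and both survive replating. In human fetal heart, LEPR RNA is enriched in endocardium, including that of the valves, and CLDN5 RNA marks vessels. The culture probably mixes the two cell types, but it could be one immature population with graded expression. Endocardial enrichment is unproven, as is transfer to your line.

1. Stain dissociated cells with CD144-FITC at 1:25 (BioLegend 376510), LEPR-PE at 1:25 (R&D Systems FAB867P) and CLDN5-APC at 1:100 (AntibodySystem FHA14113). Skip CD31, because every CD144+ cell in this protocol carries it. Do not substitute NPR3 for LEPR if you want valve cells, since its RNA is undetected in fetal valve endothelium.
2. Stain unfixed vascular cells known to express CLDN5. Without this control, a failed stain could pass for a negative population.
3. Gate live CD144+ cells and draw the LEPR and CLDN5 boundaries from fluorescence-minus-one controls, which show where background ends.
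4. Collect LEPR+ CLDN5− cells as your candidates. Also keep CLDN5+ cells and some total CD144+ cells, because you need to know whether the extra gate improves on the ordinary sort.
5. Measure LEPR and CLDN5 in all three by qPCR, to see whether RNA follows the staining.
6. Measure ADGRG6, ART4 and TMEM108 for endocardium, and PDGFB, A2M and PREX2 for vessels. This step matters most, because these genes played no part in selection and so test identity independently.
7. Confirm valve gene expression before describing any fraction as containing valve cells, since endocardial identity alone does not show that.

Spend the first booking on this pilot. Start the stretch experiment with cells described as endocardial-enriched only when the candidates show higher endocardial and lower vascular gene expression than both the CLDN5+ fraction and the pool.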